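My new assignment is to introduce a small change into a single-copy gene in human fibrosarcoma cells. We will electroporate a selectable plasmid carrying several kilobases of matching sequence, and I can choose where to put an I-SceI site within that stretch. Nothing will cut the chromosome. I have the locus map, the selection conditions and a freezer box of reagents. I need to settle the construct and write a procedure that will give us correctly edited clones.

Free DNA ends help a donor integrate only if the donor survives delivery. My instinct is to digest it first, but in these cells that can cost about two thirds of the resistant colonies and may leave no targeted clones. I will therefore send it in as a circle and have it cut inside.

1. I will place the cut about 1 kb from the edit, with homology on both sides. An edit within a few hundred bases is usually lost, whereas one a little over a kilobase away may survive more often than not.
2. I will electroporate 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. A few micrograms of I-SceI messenger RNA would also serve and would avoid integration of the expression plasmid.
3. My pilot will include pre-cut donor and uncut donor without nuclease, with empty vector equalizing total DNA. Each condition gets several selection densities and about 500 unselected cells for plating efficiency.
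4. I will calculate integration frequency as resistant colonies / (cells plated × plating efficiency).
5. I will calculate dishes as desired edited clones / (integration frequency × viable cells per dish × targeted fraction × retention fraction). Even with cutting inside the cell, only around one resistant colony in a thousand may be targeted.
6. I will amplify both junctions, confirm that the unmodified locus product is gone, and sequence the edit. One junction is insufficient because a donor can copy flanking sequence and then integrate elsewhere.
7. Targeting leaves a duplication, so I will counterselect for backbone loss and sequence again.

Support for these expectations is limited to one line, locus and protocol, and the distance rule is especially tentative. Linearization often helps elsewhere, so I will repeat the pilot if we change cells or delivery method.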